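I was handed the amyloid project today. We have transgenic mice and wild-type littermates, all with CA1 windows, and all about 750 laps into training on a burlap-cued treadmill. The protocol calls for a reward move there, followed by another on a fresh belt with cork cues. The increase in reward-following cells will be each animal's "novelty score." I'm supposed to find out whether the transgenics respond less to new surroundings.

Place-cell referencing can depend on which environment came first, as well as on how familiar each is. With the task unchanged, a second belt can become mostly goal-referenced and stay that way after equal practice. A low score might therefore mean that the transgenics carry less over from burlap, even if they detect novelty normally.

So the session I most need is missing. I'll test cork on first exposure, train to 750 laps with a fixed reward, and test it again. Whatever fades is my candidate novelty response, and whatever remains suggests history. I'll compare genotypes on those two parts separately.

The burlap baselines must be finished before any mouse meets cork. I'll also hold back some of each genotype for burlap-only retests, in case time or repeated moves shift the numbers. It's too late to counterbalance this batch, so the next starts on cork.

I'll use half-belt moves and tabulate stationary, reward-following and intermediate fields per animal.

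I shouldn't presume the outcome. The lasting bias is thinly documented, and labs get different answers without knowing why. Our wild types will show whether it happens here.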